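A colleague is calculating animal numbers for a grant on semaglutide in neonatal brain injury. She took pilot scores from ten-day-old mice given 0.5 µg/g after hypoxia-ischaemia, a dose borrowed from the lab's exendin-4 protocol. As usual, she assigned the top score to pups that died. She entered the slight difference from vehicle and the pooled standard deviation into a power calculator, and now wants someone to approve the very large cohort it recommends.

An injury score reflects a drug's harm as well as its benefit. Semaglutide at this dose can cause prolonged hypoglycaemia and death in injured pups, even though exendin-4 is tolerated. Her small effect may therefore be two large effects cancelling, and a bigger cohort would only estimate that balance more precisely.

I would not approve these numbers yet. She should separate mortality from survivor scores, then repeat the pilot with glucose readings in injured pups before treatment and at 0.5, 2 and 24 hours. It should cross vehicle and single semaglutide doses of 0.25 and 0.5 µg/g with the presence or absence of oral glucose, initially 2 mg/g. She must confirm that supplementation corrects any fall, and record temperatures after return to the dam to catch protective cooling.

The power calculation should use a regimen with normal glucose and no excess deaths, against equally supplemented vehicle. Masking is not firmly established, but rescue by glucose at the original dose would support it. If glucose never falls, power, exposure and timing become the reasonable suspects.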